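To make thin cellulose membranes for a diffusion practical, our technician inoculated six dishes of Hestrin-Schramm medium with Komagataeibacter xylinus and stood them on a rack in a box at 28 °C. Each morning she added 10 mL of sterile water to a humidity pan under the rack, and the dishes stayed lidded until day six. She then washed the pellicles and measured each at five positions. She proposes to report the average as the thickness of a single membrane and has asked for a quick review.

Her reading is sound. A thickness can conceal several unbonded sheets when medium has repeatedly been added over a floating pellicle, submerging it so that another develops. Preventing that requires growing the first pellicle into fixed mesh with apertures around 1 mm. Her daily additions went only into the humidity pan, however, so the pellicles were never flooded and anchoring was unnecessary.

She should average the five readings for each membrane, report the mean and standard deviation of those six values, and grow the next batch the same way.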